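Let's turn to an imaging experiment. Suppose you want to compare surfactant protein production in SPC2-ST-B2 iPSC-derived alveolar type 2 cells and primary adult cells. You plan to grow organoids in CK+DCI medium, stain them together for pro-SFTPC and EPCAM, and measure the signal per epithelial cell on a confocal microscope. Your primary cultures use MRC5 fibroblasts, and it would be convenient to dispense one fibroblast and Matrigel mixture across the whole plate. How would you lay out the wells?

Leave the fibroblasts out of the iPSC-derived wells. That choice matters more than any microscope setting. In CK+DCI, MRC5 cells push this line's SFTPC expression down within a week, and a group of KRT17-high cells emerges. Most primary cells, by contrast, still express SFTPC after three weeks with those feeders. So your convenient common mixture affects the two populations unequally, and you could read dim staining as a shortcoming of the line. Restricting your measurements to EPCAM-positive cells won't rescue you, because it is the epithelium itself that has changed.

Make two mixtures. Three weeks before fixation, give each primary insert 5,000 sorted cells and 50,000 MRC5 cells. One week before fixation, put 10,000 iPSC-derived cells alone on each 24-well insert, in 100 µL of equal parts Matrigel and medium.

Add KRT17 to your stain, and score every epithelial cell, including the dim ones. State in your legend that the feeders and culture ages differ. Then fix everything on the same day, and take your comparison from the wells where the line grew alone.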